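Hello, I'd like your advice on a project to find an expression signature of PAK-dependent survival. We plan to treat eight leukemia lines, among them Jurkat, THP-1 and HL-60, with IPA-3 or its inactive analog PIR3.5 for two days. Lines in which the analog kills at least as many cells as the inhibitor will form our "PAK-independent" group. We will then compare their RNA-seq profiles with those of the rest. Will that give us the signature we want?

Each death count reflects that compound's own effects, and these two need not share side effects. At 20 μM for 48 hours, PIR3.5 is usually mild, yet for unexplained reasons it kills roughly 90% of HL-60 cells, against 30% for IPA-3. Your rule could therefore mislabel lines and distort the signature.

Run vehicle beside both compounds in every line at a fixed density. Wherever PIR3.5 kills substantially, don't subtract it or infer PAK independence. Leave that line unassigned, and try an unrelated PAK inhibitor and genetic depletion before fixing your groups.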